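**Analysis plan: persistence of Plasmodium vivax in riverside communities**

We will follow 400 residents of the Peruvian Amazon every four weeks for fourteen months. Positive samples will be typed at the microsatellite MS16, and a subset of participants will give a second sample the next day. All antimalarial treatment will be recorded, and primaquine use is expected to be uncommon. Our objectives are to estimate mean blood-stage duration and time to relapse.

**Interpretation.** We will report duration as a probable lower bound on the mean detectable by genotyping, unless calibration shows that long durations are recovered. Quoting the posterior alone would mislead, because single-locus models tend to divide sustained infections into short episodes connected by relapses. We will state that time to relapse is probably also underestimated and that the truth may exceed the upper credible limits.

**Estimation.** MCMC will sample infection and clearance times together with acquisition, detection, relapse, liver-clearance and Weibull duration parameters, accounting for treatment and prophylaxis. The next-day samples will inform the detectability prior.

**Calibration.** We will simulate this cohort with mean durations from one to five times our estimate, crossed with several shapes, detectabilities and relapse rates. After refitting under the original priors, we will plot estimates against inputs and list all inputs compatible with our result. No fixed correction factor will be applied.

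**Sensitivity.** We will tabulate consecutive positives, refit without relapses, and refit with alternate visits removed. Our assumption of constant relapse rates and detectability will be listed as a limitation.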